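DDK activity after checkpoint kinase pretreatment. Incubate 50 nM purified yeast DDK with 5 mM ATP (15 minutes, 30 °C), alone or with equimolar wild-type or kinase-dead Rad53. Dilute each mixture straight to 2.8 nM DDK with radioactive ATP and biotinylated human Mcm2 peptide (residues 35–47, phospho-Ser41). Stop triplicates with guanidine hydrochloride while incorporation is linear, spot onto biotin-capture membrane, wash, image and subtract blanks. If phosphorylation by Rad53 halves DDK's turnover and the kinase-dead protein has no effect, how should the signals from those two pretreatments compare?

Rad53 is not removed, so the roughly 18-fold dilution carries 2.8 nM of it into the assay. Any label it put on the peptide would be counted as DDK activity and make the inhibition look smaller. To matter, though, it would need to work on this peptide at an appreciable fraction of DDK's rate, since the enzymes are equimolar. That is unlikely. Phospho-Ser41 primes Ser40 specifically for DDK, which favours a negative charge immediately after its target, and this short sequence lacks the upstream basic residues that Rad53 tends to prefer. Other labelled proteins, including autophosphorylated Rad53, have no biotin and wash off the membrane.

The pretreatment also contributes about 0.28 mM unlabelled ATP, equally in every sample, so the ratio is unaffected. With incorporation linear and blanks subtracted, signal is proportional to DDK turnover.

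The wild-type Rad53 pretreatment should therefore give about half the signal of the kinase-dead pretreatment, which should match DDK incubated alone.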